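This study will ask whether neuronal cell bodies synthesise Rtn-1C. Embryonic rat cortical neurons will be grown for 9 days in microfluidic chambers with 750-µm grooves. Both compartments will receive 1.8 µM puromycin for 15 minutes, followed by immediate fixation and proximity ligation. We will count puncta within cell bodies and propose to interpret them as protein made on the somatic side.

The analysis must first consider whether the counted protein could have come from the other compartment. That concern applies to axonal counts in these cultures, because puromycin supplied only to the somatic side generates Rtn-1C puncta in axons within 15 minutes. Axonal signal after a pulse to both sides therefore has an unresolved origin, and a claim of axonal synthesis would need axon-only labelling.

Our outcome, however, is measured in cell bodies. With this protein, culture age, groove length, dose and pulse, crossover runs in one direction, and puromycin supplied only to axons leaves virtually no somatic Rtn-1C puncta. Treating the axons as well thus adds no meaningful signal to our counts, whatever causes the crossover towards axons.

We will calculate mean puncta per cell body for each chamber and subtract the mean from matched chambers pretreated with emetine. Independent culture preparations will serve as replicates. We will keep the pulse in both compartments as planned, and report cell-body signal above that background as Rtn-1C synthesised on the somatic side.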